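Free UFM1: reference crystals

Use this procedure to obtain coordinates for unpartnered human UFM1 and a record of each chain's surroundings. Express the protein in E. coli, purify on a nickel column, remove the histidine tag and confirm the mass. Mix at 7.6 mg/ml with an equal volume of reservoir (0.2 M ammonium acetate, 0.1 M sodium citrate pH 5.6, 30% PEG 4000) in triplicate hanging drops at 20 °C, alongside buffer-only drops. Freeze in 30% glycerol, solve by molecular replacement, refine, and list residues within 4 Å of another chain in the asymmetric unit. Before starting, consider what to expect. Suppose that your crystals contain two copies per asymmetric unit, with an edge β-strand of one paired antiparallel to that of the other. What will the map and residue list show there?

UFM1 has a ubiquitin-like fold whose sheet has exposed edges, with backbone amides and carbonyls available to bond to another strand. Two copies meeting antiparallel can satisfy those groups and extend the sheet across the interface.

You might wonder whether the pairing comes from crystal packing alone. It could easily do so, since concentrated protein in 30% PEG can make contacts too weak to persist in dilute solution. That would matter if you were claiming a physiological dimer, but you are recording each chain's surroundings in the crystal, and a packing contact gives density as real as any other. The list could also miss a contact made with a symmetry mate, but your paired strands belong to the two copies in the asymmetric unit, so they will be captured provided you place those copies together in the coordinate file.

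Expect the map to show two well-defined strands running side by side in opposite directions, continuing the sheet from one molecule into the other. The refined model should have a ladder of backbone N–O distances of roughly 2.8–3.1 Å, with each chain's covalent backbone remaining separate. Your 4 Å list will include the paired edge-strand residues from both chains, plus nearby side chains that pack across the interface. The procedure will deliver what you want as written. Record this as an intermolecular β-sheet contact in crystals of unpartnered UFM1, without inferring its oligomeric state in solution.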